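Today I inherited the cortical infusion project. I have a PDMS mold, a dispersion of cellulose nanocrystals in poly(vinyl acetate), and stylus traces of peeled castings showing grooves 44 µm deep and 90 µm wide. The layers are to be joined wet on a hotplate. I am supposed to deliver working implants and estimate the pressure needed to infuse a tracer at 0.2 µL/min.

These traces come from dry, open grooves, which copy the mold well but have yet to meet water or heat. After soaking and bonding, I should expect only 11–22 µm of height, and swelling won't rescue that.

So I need to consolidate the film while the ridges still support it. After a week under vacuum at 60 °C, film and mold go into the press together, between PTFE sheets, for an hour at 90 °C. I'll peel only after cooling, and press the cover on its slab as well. Since nobody has fixed a pressure, I'll find the gentlest that survives my sealing routine: overnight in 20 °C deionized water, then 15 minutes at 50 °C.

The width worries me too. Pressing won't reliably stop a wide, wet roof from adhering to the floor in tissue, so I'll order 50 µm ridges. That width has little animal testing behind it, so I'll check flow after implantation.

For pressure, I'll section a bonded spare and use its height h in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow Q and width w. Deformed channels make this only approximate.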